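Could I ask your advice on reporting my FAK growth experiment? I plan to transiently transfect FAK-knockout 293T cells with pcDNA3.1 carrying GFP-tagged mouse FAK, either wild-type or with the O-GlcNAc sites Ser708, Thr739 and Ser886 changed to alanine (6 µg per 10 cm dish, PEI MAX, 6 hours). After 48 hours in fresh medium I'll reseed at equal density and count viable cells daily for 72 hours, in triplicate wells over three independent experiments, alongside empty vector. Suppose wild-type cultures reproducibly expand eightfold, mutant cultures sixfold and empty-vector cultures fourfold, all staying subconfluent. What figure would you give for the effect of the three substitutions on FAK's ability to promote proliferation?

I'll follow the FAK from plasmid to cell count. Only some cells take up the DNA, and the rest go into the reseeded wells still lacking FAK. Plasmid can be lost during division, but pcDNA3.1 carries an SV40 origin and replicates in 293T cells, so useful expression should last through day five.

Next I wonder whether the mutant simply yields less protein. For delivery alone to explain six versus eight over a baseline of four, it would have to reach half as many cells. That is unlikely to recur across three experiments with the same backbone and protocol. Three alanines outside the kinase domain could alter stability, but CMV-driven expression is probably well above normal FAK levels, so a modest difference should matter little. A FAK blot and the GFP-positive fraction would confirm comparable expression.

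What about the untransfected cells carried along? They dilute both groups. If roughly 70% are transfected, the expressing cells must expand about 9.7-fold and 6.9-fold, which shifts the proportional loss of FAK's growth-rate benefit only from 42% to 39%. Reseeding at equal density removes earlier differences in number, and subconfluence avoids a ceiling on growth.

Finally, I need to turn counts into rates and subtract the growth that happens without FAK. Wild-type, mutant and empty-vector cultures complete 3.00, 2.58 and 2.00 doublings in 72 hours. Wild-type FAK therefore adds 1.00 doubling and the mutant adds 0.58.

I would report that the substitutions reduce FAK's contribution to net growth rate by about 40% (42% as calculated), with doubling times of 24, 28 and 36 hours respectively. The same data give 25% fewer cells, or a 50% smaller cell gain over empty vector, but those figures depend on the assay's length. I would attribute the effect to the substitutions, since alanine changes more than glycosylation.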